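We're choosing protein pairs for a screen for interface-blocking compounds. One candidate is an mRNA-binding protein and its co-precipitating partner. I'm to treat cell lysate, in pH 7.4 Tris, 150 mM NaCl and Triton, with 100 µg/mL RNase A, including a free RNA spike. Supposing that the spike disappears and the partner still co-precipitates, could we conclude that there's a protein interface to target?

The usual worry is dead enzyme, but loss of the spike would dispose of that. What bothers me is that the control is exposed while the real target may be enclosed. An active agent still spares whatever it can't reach. Antibiotics can look useless against bacteria in implanted catheter pieces, probably because tissue plugs the tubes, yet work when the pieces are split.

Our RNA could be similarly sheltered by its bound proteins, and we'd launch a screen against an imaginary interface.

So no, not yet. RNA bridges can survive this dose at 150 mM NaCl, apparently inside compact particles. I'll also digest at 450 and 600 mM, with an enzyme-free twin at all three concentrations. Release that needs both salt and RNase would indicate a protected bridge, while release by salt alone would tell me nothing about RNA. I'll shortlist the pair if binding persists throughout, ideally while another partner leaves in the same tube, though direct contact would still need testing.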